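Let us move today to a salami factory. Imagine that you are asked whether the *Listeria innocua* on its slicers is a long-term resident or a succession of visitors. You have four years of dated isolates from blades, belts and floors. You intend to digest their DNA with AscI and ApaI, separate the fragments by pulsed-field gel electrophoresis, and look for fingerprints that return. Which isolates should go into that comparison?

Many of you will say those with two good profiles. Consider what that rule does in Austrian dairies. Under the PulseNet protocol, some *L. innocua* there give good AscI patterns but no usable ApaI pattern, and they include abundant types that recur for years. The rule throws out the residents you came to find. The failure is probably a property of those strains. Your salami isolates may behave similarly, so here is what you do.

First, give each isolate an AscI type, and tabulate the ApaI failures by type and by run. You are looking to see whether they gather on particular gels or follow particular types from gel to gel.

Second, before changing your scheme, make fresh, well-washed plugs from a few failing isolates. Digest separate slices with each enzyme, alongside a control that you know ApaI cuts. Use 50 U for 4 h, at 37 °C for AscI and 30 °C for ApaI. Run a 1% agarose gel in 0.5 × TBE for 22.5 h at 6 V/cm and 14 °C, with 4–40 s pulses and a 120° angle.

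Third, read the control. If it failed, correct your procedure and repeat. If both control and suspects cut, continue with two enzymes and fresh plugs. If the suspects alone fail ApaI again, start by keeping them and typing the collection by AscI. Write "ApaI non-typeable" beside their patterns, but never count that as a match, because different sequence types share it.

Fourth, cluster by Dice similarity and UPGMA at 1.5% position tolerance, accepting only indistinguishable patterns as identical. One workable definition of persistence is recurrence in the factory over at least six months, although reintroduction produces recurrence too. List persistent types with and without the non-typeable isolates to see what exclusion would hide.

So use two-enzyme pulsotypes wherever both digests work, and admit every isolate with a good AscI pattern to the comparison.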